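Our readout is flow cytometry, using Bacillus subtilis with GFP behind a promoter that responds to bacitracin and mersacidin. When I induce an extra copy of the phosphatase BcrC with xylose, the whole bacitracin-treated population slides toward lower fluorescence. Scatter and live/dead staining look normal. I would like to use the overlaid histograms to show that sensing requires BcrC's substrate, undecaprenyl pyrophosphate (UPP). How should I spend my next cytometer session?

Spend it on dose series. Excess phosphatase can cost a reporter about half its output for reasons unrelated to target recognition, and neither viability stains nor single-cell resolution will expose that. If the drug-UPP complex is the signal, changing UPP should change sensitivity.

Bring a bcrC deletion and its complemented strain too, because building UPP up may be more revealing than draining it. Sample every strain at one early, steady time point, from zero drug through the subinhibitory range. Note the raw plateaus of median fluorescence, then rescale each strain's range to 0–100. Fit y = 100/(1 + (EC50/dose)^h), with midpoint EC50 and slope h. Compare shared against separate midpoints by F test, counting cultures as replicates.

Above all, repeat this with mersacidin, which binds lipid II, and with a PsdAB reporter given nisin. A midpoint that moves only for bacitracin supports your claim. Dimming everywhere with unmoved midpoints indicates a general effect.

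Labs have had mixed outcomes with this test, so check that complementation reverses any shift you see.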